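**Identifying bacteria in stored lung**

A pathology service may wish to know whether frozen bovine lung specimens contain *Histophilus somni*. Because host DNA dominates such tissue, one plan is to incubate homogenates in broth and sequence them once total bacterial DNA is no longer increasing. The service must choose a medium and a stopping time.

A community's plateau can precede one member's peak. In aerated brain heart infusion with 1% glucose at 35°C, certain positive, dry-frozen calf nasopharyngeal swabs reach maximum *H. somni* DNA near 14 h, although total 16S flattens at 10 h. That makes the broth a candidate for lung.

Incubate four known-positive homogenates and one negative. Measure *H. somni* copies per mL by qPCR at 0, 8, 10, 12, 14 and 16 h, graphing each separately. If positives never climb, distrust negatives and try supplemented broth under 5% CO₂. If they climb, stop future incubations at their maximum.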